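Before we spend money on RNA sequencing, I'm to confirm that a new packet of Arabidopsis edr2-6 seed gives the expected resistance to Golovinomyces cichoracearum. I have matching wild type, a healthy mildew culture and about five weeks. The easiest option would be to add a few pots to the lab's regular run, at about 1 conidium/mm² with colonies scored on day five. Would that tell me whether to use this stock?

The regular run could make me reject good seed. Authentic edr2-6 supports growth much like wild type for five days after sparse inoculation, so a match would tell me little. I need a dense inoculation and a full week, after which the mutant should have roughly one conidiophore for every five on the same area of wild-type leaf.

I'll grow both lines for three weeks and inoculate them together at about 100 conidia/mm², with agar-coated coverslips among the pots to confirm what lands. Lesions should become visible on the mutant around day four, but I'll wait until day seven to harvest and stain with trypan blue.

There won't be separate colonies at that density, so my unit will be mature conidiophores per mm². Ten leaves per line, with five random 0.16 mm² fields on each, will do. Dead patches and blank fields stay in, because skipping them would skew the average. Some sporulation on the mutant is normal.

If I see the lesions and about the expected reduction, I'll sow this stock for the expression experiment.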